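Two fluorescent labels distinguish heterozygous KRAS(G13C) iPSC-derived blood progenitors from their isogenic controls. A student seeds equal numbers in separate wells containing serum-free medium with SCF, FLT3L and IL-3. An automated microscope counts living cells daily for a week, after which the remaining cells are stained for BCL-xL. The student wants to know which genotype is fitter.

1. Would a lower mutant curve show that the mutation always impairs growth?

No. Mutants can trail with IL-3 yet survive and cycle better in SCF plus FLT3L alone.

2. Would brighter BCL-xL staining establish better survival?

No. Only the remaining cells get stained. Measure death directly, including dying cells.

3. What should the student do next?

Image matched wells with and without IL-3, then compare mutant-to-wild-type live count ratios for a switch across one. Repeat with fresh differentiations, because support is limited and laboratories do not all agree.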